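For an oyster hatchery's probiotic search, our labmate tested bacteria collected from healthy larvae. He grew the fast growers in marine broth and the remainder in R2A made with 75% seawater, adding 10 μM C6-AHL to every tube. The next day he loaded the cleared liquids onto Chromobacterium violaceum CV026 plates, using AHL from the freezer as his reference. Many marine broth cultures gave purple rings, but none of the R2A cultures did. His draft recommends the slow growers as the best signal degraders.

The recommendation is premature, because the apparent activity follows the medium. Uninoculated seawater R2A can leave CV026 with no response to this dose of AHL after a day. Anything grown in it would then pass the test, and a reference taken from the freezer would still look normal. He can check this by incubating AHL in each sterile medium for 24 hours.

Moving everything to marine broth may leave the slow growers unable to grow. Simply buffering the R2A is also uncertain, since the effect could reflect either alkaline ring opening or interference with the indicator.

He should keep both growth media and test all the cells in phosphate-buffered saline (PBS). That means spinning 0.5 mL of turbid culture for 5 minutes at 7,000 × g, washing once, and taking up the pellet in 0.5 mL of PBS with 10 μM C6-AHL. After up to 24 hours at 30°C and 150 rpm, he should confirm a pH below 7.5 and plate the supernatants. A missing ring identifies a candidate only when identically treated cell-free PBS with AHL gives a clear purple one.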